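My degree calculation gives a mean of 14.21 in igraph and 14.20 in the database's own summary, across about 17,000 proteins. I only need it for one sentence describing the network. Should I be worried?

No. A difference of 0.01 is less than 0.1%, and could come from rounding or slightly different handling of self-interactions, duplicate edges or isolated proteins. Write "a mean degree of 14.2", which agrees with both, and give the node and edge counts from your own graph along with the database version.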